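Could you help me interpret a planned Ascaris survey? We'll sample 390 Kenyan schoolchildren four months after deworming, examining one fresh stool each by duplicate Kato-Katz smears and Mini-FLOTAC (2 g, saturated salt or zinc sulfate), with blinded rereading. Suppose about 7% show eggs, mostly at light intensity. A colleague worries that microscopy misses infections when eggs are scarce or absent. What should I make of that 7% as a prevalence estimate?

A mature female Ascaris sheds roughly 200,000 eggs daily, so your two methods should detect most egg-producing infections. However, immature worms and male-only infections produce no eggs, and rereading cannot recover those. Both matter here. Worms take two to three months to start laying, so infections acquired during roughly the latter half of your interval will be invisible. Low burdens also make a lone male fairly common. Stool qPCR may find some extra cases, but will also miss early infections.

Your colleague is right. Report 7% (95% interval roughly 5–10%) as egg-positive prevalence four months after treatment. It probably underestimates the proportion infected, possibly substantially.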